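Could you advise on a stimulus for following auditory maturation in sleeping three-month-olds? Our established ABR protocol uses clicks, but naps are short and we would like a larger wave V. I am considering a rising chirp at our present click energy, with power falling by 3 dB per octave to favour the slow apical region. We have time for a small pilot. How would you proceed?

Start with a white chirp. In normal-hearing adults at high levels, your tilt adds no percentage gain apically and reduces basal responses relative to a matched click. If, as seems likely, intense lows stimulate the base out of step with the highs, infants could suffer similarly.

Pilot both chirps and their matched clicks in the same babies at infant-safe levels, in quiet and in spectrally matched noise highpassed at 2 kHz. Subtract masked from quiet responses and compare the basal remainders. Keep your clicks until that check is done, then adopt white if it improves wave V.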